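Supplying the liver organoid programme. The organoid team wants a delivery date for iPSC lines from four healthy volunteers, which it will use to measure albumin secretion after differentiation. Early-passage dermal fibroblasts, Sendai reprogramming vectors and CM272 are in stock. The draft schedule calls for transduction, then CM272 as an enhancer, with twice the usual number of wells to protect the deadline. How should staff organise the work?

1. Remove the enhancer from this schedule. Human fibroblasts given CM272 after Sendai transduction yield no iPSC colonies, leaving nothing to make organoids from.
2. Cancel the doubled plating, because twice zero is still zero.
3. Change the vector if the team wants CM272. It helps with episomal plasmids, which avoid integration, and gives about three times as many colonies with inducible lentivirus, which integrates.
4. Otherwise, use the stocked Sendai vectors alone, since they are already efficient, and base the delivery date on that standard run.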